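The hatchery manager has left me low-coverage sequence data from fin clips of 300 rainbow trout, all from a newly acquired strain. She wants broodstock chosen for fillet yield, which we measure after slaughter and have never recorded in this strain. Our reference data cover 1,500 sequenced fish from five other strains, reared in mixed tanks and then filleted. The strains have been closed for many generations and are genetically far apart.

Only the order within the new strain matters, so a fixed strain effect looks harmless at first. But it changes what the markers learn, removing contrasts between strains that may help rank these fish. It usually lowers accuracy. Substituting fixed principal components risks a rarer but much larger loss, since nothing shrinks their slopes before they are applied to distant fish.

My starting model is therefore plain genomic BLUP: adjusted yield = intercept + u + error, with Var(u) = Gσ² and G the genomic relationships among all 1,800 trout. I will adjust for tank, sex and slaughter date, retain strain differences, and select on predicted u.

The evidence for this default is mixed, so I need a local test. Splitting fish at random would make the models look interchangeable. Instead, each reference strain gets a turn entirely outside training, and I will correlate predicted and measured yields within it. A correction must win consistently, with no bad failure, to be adopted.

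I will also subtract the leading components' contribution from G. If few links remain between the new strain and the reference fish, I will tell the manager that the ranking is tentative.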